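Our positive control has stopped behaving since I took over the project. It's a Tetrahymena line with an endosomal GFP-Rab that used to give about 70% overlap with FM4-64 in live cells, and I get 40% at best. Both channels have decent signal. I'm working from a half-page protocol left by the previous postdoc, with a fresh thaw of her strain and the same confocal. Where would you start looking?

I'd start with the time between adding dye and taking the image. FM4-64 moves through endosomes into later compartments, so overlap can fall while both channels stay bright, and short protocols often omit how quickly their author worked.

Pulse with about 5 µM for 5 minutes, wash, and image at 5, 10, 20, 40 and 60 minutes. Make a fresh slide each time. If overlap peaks near 70%, that's your window.

Otherwise, I'd check these in order:

- Your analysis may differ. Thresholds, food vacuole exclusion and scoring green with red versus red with green all change the number. Reanalyze her raw images if you can, ideally before booking the scope. If you get 40%, your cells are probably fine.
- You may be keeping cells she skipped. With time under the coverslip, especially in polyethylene oxide, some develop what look like phagosomes full of vesicles. These collect FM4-64 and could lower overlap. Screen the dye channel with GFP hidden and score only cells with few or none.
- The Rab may be overexpressed, giving cytosolic haze or enlarged puncta. If it's MTT1 driven, try 0.1 to 1 µg/ml CdCl2 for two hours in log-phase cells.
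- Vesicles may move between channels. Look for adjacent red and green spots, and switch to simultaneous or line-sequential scanning. A consistent offset calls for an alignment check with multicolor beads.

If none of that helps, thaw another vial under selection, since transgene copy number can drift. Her image files are also worth mining for acquisition settings and timestamps, which may reveal how long each slide lasted.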